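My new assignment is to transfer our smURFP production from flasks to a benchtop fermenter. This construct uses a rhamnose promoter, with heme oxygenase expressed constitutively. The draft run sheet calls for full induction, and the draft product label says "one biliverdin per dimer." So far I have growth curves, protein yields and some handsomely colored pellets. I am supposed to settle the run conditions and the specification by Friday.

I cannot approve that label from color. Full induction may leave most chains empty, probably by outpacing biliverdin synthesis, while weaker induction can fill both sites of a dimer. How far this holds for rhamnose is uncertain, so I will compare our dose with a tenth of it.

Denaturing intact LC-MS, summed over both forms, will give me f = holo/(apo + holo), where holo is about 583 Da heavier. I will choose on f and yield, top up well-loaded material with tenfold excess biliverdin, repurify, remeasure and print 2f on the label.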